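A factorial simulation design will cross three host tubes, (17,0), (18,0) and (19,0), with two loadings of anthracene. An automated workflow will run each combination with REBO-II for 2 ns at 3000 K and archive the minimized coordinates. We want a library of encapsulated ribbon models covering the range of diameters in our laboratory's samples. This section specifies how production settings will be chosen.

Hydrogen plays two opposing roles in these trajectories: it prevents precursors from fusing, and it keeps a formed ribbon flat by terminating its edges. A workflow that maximized hydrogen loss or hexagons alone would therefore drift toward closed shells and inner tubes.

Calibration will vary a single parameter, β in the C–H term B·exp(−βr). Its default of 1.4344 Å⁻¹ will be replaced provisionally by 1.54 Å⁻¹, corresponding to about 3.8 eV. No hydrogen will be removed. Support for this value is limited to short tubes at one diameter and run length, so every combination will receive its own sweep from 1.50 to 1.57, at intervals of 0.01, with independent packings.

Three outputs will be assessed jointly: hexagon number, average guest distance from the best-fit plane, and bound hydrogen per guest carbon. Among well-fused products, values near 0.7 Å and 0.3 will guide selection, subject to visual confirmation. Persistent hydrogenated fragments will prompt a higher β, and uncapped curling a lower one. Because each setting is chosen to yield ribbons, the library will not show which diameter really favors them.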